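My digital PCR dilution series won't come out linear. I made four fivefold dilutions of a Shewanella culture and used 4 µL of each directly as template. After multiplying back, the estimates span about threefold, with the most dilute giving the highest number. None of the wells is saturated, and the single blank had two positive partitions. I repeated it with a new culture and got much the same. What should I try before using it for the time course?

My best bet is inhibition from the culture medium. Four microlitres is a substantial carryover, and diluting it would raise the corrected estimate just as you describe. Pellet the cells at about 8,000 g for five minutes, wash and dilute in PBS, and use 1 µL per reaction, mixing well at each step to break up clumps.

Run washed and unwashed series side by side. Also spike a fixed amount of an unrelated DNA target into each dilution and a buffer control. Poor spike recovery at the concentrated end confirms inhibition. Normal recovery points towards clumps dispersing, or cells lysing and releasing several copies, as you dilute. Check under the microscope, and avoid water as the diluent.

Background is the other candidate, because multiplying back magnifies it. Two positives are negligible if your weakest well has hundreds, but matter if it has only a handful. Run four to six diluent blanks and work at dilutions giving at least 100 positives. With universal 16S primers, switching to a Shewanella-specific single-copy target should reduce that background.

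Go ahead once three consecutive dilutions agree within about 20%. If they won't, freeze pellets at each time point and extract them together with a recovery spike. That measures genome copies, which can outnumber cells during fast growth.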